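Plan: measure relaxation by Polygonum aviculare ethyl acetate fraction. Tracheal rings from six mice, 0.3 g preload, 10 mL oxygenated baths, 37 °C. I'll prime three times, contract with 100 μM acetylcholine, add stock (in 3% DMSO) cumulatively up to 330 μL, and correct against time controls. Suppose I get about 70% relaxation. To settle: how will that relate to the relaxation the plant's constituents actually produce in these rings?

Let's follow a muscle cell through the experiment. It is dissected, stretched and warmed, then contracted and washed three times, which should settle its responses. The mouse tracheal wall is thin, so it stays well oxygenated while waiting. We then give it a near-maximal dose of acetylcholine, its calcium rises, and over several minutes its force reaches a plateau.

Now the additions start, and the cell meets DMSO along with the plant compounds. DMSO can relax smooth muscle, so we need to know how much arrives. Our 330 μL of 3% stock contains 9.9 μL of DMSO in 10.33 mL, or just under 0.1% at the final dose. Substantial solvent relaxation generally takes concentrations around a percent or more. Here we would expect roughly a few percentage points at most, far short of 70. The added liquid also dilutes the salts and acetylcholine by about 3%, which a cell near the top of its concentration-response curve will barely notice.

Meanwhile, the cell has been pulling for perhaps tens of minutes. Could it be letting go anyway? Cholinesterase removes some acetylcholine and receptors partly desensitise, but a tiny ring in 10 mL has a large agonist reservoir. Our time controls experience the same wait, so that fade is corrected for. As long as they hold a substantial plateau, we are still measuring the extract against actively contracted muscle.

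We should therefore expect the corrected 70% to be close to the relaxation that the fraction's constituents really produce in these rings at that dose, with any bias amounting to roughly a few points. Giving the time controls matching volumes of 3% DMSO would absorb even that small contribution, but the plan is sound as it stands.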